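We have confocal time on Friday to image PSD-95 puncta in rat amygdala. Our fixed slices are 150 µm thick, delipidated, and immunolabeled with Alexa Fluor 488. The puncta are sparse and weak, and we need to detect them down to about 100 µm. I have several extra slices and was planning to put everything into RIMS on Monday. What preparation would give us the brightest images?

Leave the main set in PBS for now. RIMS is loaded with iohexol, roughly 80-88% w/v, and Alexa Fluor 488 belongs to the xanthene dyes that iohexol dims. Aim for the least iohexol that lets you see 100 µm deep.

1. Prepare OPTIClear, in which other solutes restore the refractive index. Each 10 mL takes 2.0 g N-methylglucamine, 3.2 g iohexol and 2.05 mL 2,2'-thiodiethanol (TDE) in water, adjusted to pH 7-8 with HCl. Expect milder dimming than in RIMS.
2. Since your slices are thin and delipidated, also prepare iodine-free 47% TDE.
3. Photograph the extras in PBS, equilibrate each in one candidate, and revisit the same shallow puncta at the same settings. Retention is background-corrected intensity in medium divided by that in PBS. This check matters because the advantage for sparse puncta is inferred.
4. Pick the brightest option that resolves puncta at 100 µm.

Start Friday's incubation about six hours before imaging, using at least three tissue volumes at 37 °C with gentle shaking. Mount in that same liquid and keep immersion times equal.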